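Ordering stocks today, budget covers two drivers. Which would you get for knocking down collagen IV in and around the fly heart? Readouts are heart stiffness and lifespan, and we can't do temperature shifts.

I'd get Hand-GAL4 (the Hand4.2 version) and tinCΔ4-GAL4. Hand covers cardiomyocytes and the pericardial cells beside them, while tinC targets cardiomyocytes. A phenotype with both points to the heart muscle, and one with Hand alone suggests other Hand-expressing cells or a difference in driver strength. Both work at a constant 25 °C, though both also act during development.

The catch is that much of the fly's collagen IV comes from fat body and hemocytes, so local knockdown may leave plenty around the heart. I'd change the second driver in two cases:

1. If you need adult-only knockdown, choose Hand-GeneSwitch, if you can source it. It is induced with RU486, typically 100 to 200 µM in the food, and needs vehicle controls and a check for leakiness.
2. If you want to test collagen arriving from elsewhere, choose the fat body GeneSwitch line S106. It also expresses in gut, so lifespan effects won't be specific to the heart.

I'd skip Cg-GAL4, because strong collagen IV knockdown with it tends to kill before adulthood.

Use RNAi against both vkg and Col4a1 (also listed as Cg25C) in separate crosses, with driver-only and RNAi-only controls. Before starting lifespans, confirm that collagen around the heart actually falls, by antibody or Vkg-GFP. Check the wings too, since Hand, unlike tinC, also drives in the wing hearts. Blistered or torn wings may trap flies in food and exaggerate the lifespan deficit, so if you see any, clip both wings from every fly, controls included, on eclosion day. Measure stiffness in hearts relaxed with EGTA so that contraction doesn't confound it.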